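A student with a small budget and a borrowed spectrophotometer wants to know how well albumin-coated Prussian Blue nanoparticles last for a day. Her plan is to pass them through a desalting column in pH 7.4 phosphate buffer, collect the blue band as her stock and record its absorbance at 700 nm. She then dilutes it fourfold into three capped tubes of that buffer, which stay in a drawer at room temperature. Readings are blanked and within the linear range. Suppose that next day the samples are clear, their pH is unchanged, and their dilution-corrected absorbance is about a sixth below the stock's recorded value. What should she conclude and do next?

A loss of one sixth is too large to blame comfortably on pipetting if the three tubes agree, although a shared dilution error or overnight instrument shift remains possible because the diluted samples were never read fresh. Evaporation would raise the absorbance, and the caps limit it anyway. The drawer excludes light damage. Clear samples argue against heavy aggregation, provided no blue deposit has formed, but dissolving particles would also leave a clear liquid.

Chemical loss is plausible. At pH 7.4, hydroxide and phosphate can draw iron out of Prussian Blue, leaving products that barely absorb at 700 nm, and albumin is unlikely to exclude such small ions. The unchanged pH offers no reassurance, since the buffer replaces the hydroxide consumed.

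The harder question is whether one sixth describes the particles or this particular mixture. The column removed dissolved ferrocyanide, and dilution then gave each particle four times as much buffer. If dissolution slows as its products accumulate, each millilitre will destroy a roughly fixed amount of pigment. A concentrated stock could then look stable while a very dilute sample fades badly, perhaps within minutes. If attack instead continues steadily, the percentage lost should be similar across dilutions and keep growing. One concentration at one time cannot separate these cases.

She should conclude that about 83% of the signal remained under these conditions, probably because of partial decomposition, without calling that a daily decay rate. Next she should compare freshly desalted stock undiluted, diluted fourfold and diluted about tenfold in the same buffer, reading the gently mixed tubes immediately, at one hour and at 24 hours. Similar absolute drops in uncorrected absorbance would indicate a loss set by buffer volume, whereas similar percentage drops that grow with time would support ongoing degradation.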